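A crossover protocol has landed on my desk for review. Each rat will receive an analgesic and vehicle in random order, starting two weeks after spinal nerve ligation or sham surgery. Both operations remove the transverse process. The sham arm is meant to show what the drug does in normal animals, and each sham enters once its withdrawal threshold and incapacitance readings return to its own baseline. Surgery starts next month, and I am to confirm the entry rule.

I recommend adding graded responses to strong forces, with a naive group for comparison, before anyone calls these shams normal. Threshold and stance can recover while the operated-side paw stays hyperalgesic. Crossing over does not fix that, since both treatment periods could be testing a sensitized animal.

Before surgery and before the first dose, I would apply filaments from about 0.008 to 100 g, five times each. Reactions score 0 for none, 1 for contraction alone, 2 for withdrawal, 3 for moving away and 4 for licking or biting. I would calculate the area under max(mean score − 1.2, 0), from the force that gave 1.2 preoperatively to the top filament, and subtract the earlier area from the later one.

The deciding comparison is that change in shams versus naive rats tested on the same days. Unless its confidence interval excludes an excess beyond ordinary retest variation, I will label the arm a surgical control or propose starting at four weeks. Not every laboratory finds this lingering sensitivity, so we need to check it with our own surgeon's animals.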